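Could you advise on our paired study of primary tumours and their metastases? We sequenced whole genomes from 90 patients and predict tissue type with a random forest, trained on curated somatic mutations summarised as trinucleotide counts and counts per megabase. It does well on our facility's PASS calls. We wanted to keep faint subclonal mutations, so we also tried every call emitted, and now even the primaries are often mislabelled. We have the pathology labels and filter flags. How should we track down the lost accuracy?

Most people would first swap the forest for a neural network, but networks also degrade on unfiltered calls. Look for one dominant artefact instead. A false substitution that recurs in the same context pushes predictions in a consistent direction, so removing it alone can recover most of the loss, perhaps four-fifths. That figure rests on narrow evidence, so measure your own.

1. Freeze the forest and score both call sets on the same tumours, reserving some patients with both their samples.
2. Within each tumour type, compare the 96-class spectra of failed, passing and training calls. Shortlist classes inflated across unrelated types.
3. Inspect their surroundings, especially single-base repeats.
4. Delete each candidate separately, using flags or repeat context to spare real mutations. Rebuild both feature sets and rescore.
5. Divide each accuracy gain by the gap between PASS and unfiltered accuracy.
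6. Confirm the winner in the reserved patients, against deleting equally many failed calls from other classes. If none stands out, remove candidates cumulatively.

Use full filtering for the predictions you report, because targeted removal recovers only part of the loss.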